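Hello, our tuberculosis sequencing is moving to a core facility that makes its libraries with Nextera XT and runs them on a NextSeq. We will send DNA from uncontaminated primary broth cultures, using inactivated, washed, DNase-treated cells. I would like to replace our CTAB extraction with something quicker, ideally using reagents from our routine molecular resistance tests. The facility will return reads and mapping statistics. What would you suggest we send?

Try GenoLyse extracts, ethanol-precipitated and then bead-cleaned. Despite the alkaline lysis, they map about as well as CTAB extracts with Illumina DNA Prep, on limited evidence. Performance with Nextera XT isn't established, so test it at your facility. Avoid heated Xpert buffer, whose extracts fail DNA Prep even at high yield.

Split a few cultures, including a low-yield one, between GenoLyse and CTAB. Run a 615 bp pncA PCR and troubleshoot missing bands. Since amplification doesn't ensure good reads, have the pairs sequenced. Change over only if mapping and depth per read hold up.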